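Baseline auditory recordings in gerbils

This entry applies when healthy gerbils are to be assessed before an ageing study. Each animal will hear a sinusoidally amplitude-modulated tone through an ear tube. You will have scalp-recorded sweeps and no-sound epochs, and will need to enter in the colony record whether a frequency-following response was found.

Test the sidebands as well as the carrier. Carrier-only scoring occasionally misses healthy people who pass at the upper sideband. The evidence is thin and confined to humans hearing a 220-Hz tone, so track whether your gerbils do likewise.

1. List the carrier and the carrier ± modulation rate beforehand. Omit mains harmonics, where hum can mimic responses, and analyze the envelope separately.
2. Average in time before taking the spectrum. Subtract opposite-polarity averages if you alternated, since addition cancels the targets.
3. Use one test throughout so that animals are comparable. For example, subtract resting power, compare each bin with the others' mean by permutation, and accept significant peaks within ±2 Hz of a target.
4. Run the entire rule on separate, matched silence, because more targets admit more noise. Tighten it if false positives exceed your intended rate.
5. Record with the tube clamped and discard persisting peaks, since electrical leakage includes sidebands.
6. If nothing passes, review noise and sweep count, then enter "not detected," which doesn't prove impairment. Otherwise, enter a response and its frequency.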